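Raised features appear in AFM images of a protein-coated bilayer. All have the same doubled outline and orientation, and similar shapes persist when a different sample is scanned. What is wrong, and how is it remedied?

This is almost certainly a double tip. The probe has two points touching the surface, either because it has picked up protein or lipid or because its apex is chipped, so each raised object is drawn twice. The offset is set by the tip, which explains why the orientation is identical and the shapes follow you between samples.

The quickest remedy, and the best confirmation, is a new probe. If you want evidence first, physically rotate the sample. Real pairs turn with it, whereas tip doubling keeps its direction relative to the cantilever. Changing only the scan angle won't distinguish them. You can also scan a tip characterisation grating or sparse 5 to 10 nm gold particles.

On a protein-coated bilayer, contamination is the likelier cause, so the old probe may be recoverable. Rinse it gently with ultrapure water, then ethanol or isopropanol, and give it 10 to 20 minutes of UV ozone if its coating allows. Chipped or functionalised tips should simply be replaced. If doubling survives a replacement, try a probe from another box and compare trace with retrace. An echo that switches sides suggests feedback ringing, which calls for lower gains.

To keep it from returning, clean the holder, use filtered buffer, and rinse away loose protein and vesicles while keeping the bilayer submerged. Use a soft cantilever, around 0.1 N/m, in tapping or a force-controlled mode. Engage gently, aim for about 100 pN or less, and scan at 1 to 2 lines per second. Avoid large aggregates, which readily foul the tip.

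The raised objects themselves are probably real, but don't use the affected images for widths, counts or claims of dimers. Step heights across broad, flat regions are usually still usable. Save an image of a small isolated feature at the start of each session and revisit it periodically, so you can tell when the tip changed and which scans to repeat.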